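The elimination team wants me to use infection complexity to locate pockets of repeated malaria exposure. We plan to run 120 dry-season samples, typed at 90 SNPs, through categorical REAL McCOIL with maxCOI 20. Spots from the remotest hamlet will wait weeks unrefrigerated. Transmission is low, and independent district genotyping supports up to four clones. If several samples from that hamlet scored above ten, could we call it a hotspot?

I'd be basing a discovery on extreme outputs from a model allowed to go well beyond local experience. Picking out extremes also picks out a model's worst mistakes, and these can cluster wherever the input is weakest.

Poor storage could leave that hamlet with many missing calls. At low transmission, a generous cap can give gappy single-clone samples very high estimates despite no heterozygous calls, as it can samples rich in minor alleles. That comes from simulation, with the cause still open. Scores alone therefore wouldn't establish a hotspot, and might send the spray teams to the wrong place.

I'll make maxCOI 4 the primary setting, with M0 at 2, and compare runs under higher caps and other starts. For any high scorer, I'll compare observed heterozygosity with the expectation for m unrelated clones, averaging 1 − p^m − (1 − p)^m over called loci, where p is allele frequency. Homozygous samples that jump are artifacts. Only if the heterozygosity supports many clones will I raise the cap and propose investigating the hamlet.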